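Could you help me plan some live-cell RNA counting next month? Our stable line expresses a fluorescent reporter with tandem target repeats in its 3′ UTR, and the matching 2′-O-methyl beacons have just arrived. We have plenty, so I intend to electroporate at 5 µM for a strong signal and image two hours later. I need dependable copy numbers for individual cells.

Plan on roughly a tenth of that. Detection can max out by 0.4-0.8 µM, while a few micromolar pushes up the target's mRNA and protein in certain lines. Few lines have been characterized, so test yours.

First, score the share of single-molecule FISH spots carrying beacon across 0.05-5 µM. Next, run quantitative RT-PCR and flow cytometry at two and 24 hours against cells pulsed without beacon. You need this second experiment because FISH sees any added transcripts too. Finally, pick the smallest dose giving plateau detection with both expression measurements at baseline.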